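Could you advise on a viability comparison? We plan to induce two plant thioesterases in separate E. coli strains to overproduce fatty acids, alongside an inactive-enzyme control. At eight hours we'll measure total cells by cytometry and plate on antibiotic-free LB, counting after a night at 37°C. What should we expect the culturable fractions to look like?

Many people would first worry that plasmid loss will depress the counts, but your agar lets plasmid-free cells grow too. I would look instead at scoring impaired cells just once, after an interval that suits vigorous ones. A response still on its way is indistinguishable from none. Electrophysiologists meet this when they copy brief drug exposures from thin, warm slices to thick, cool ones, where block can take ninety minutes, and wrongly call neurons resistant.

Your control should approach one colony per cell. The producers may look worse than they are, and by unequal amounts, probably because injured cells pause for varying periods. One may finish in two nights and the other in five days. The slower can be much more viable, though delay alone doesn't predict that, so you could favour the wrong enzyme.

Keep several dilutions after the overnight count, at room temperature and protected from drying. Dot new colonies daily for five days or more, stopping when all strains have stayed level for two days. Calculate culturable fractions from plates with 30–300 final colonies, and list each strain's time to plateau beside them.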